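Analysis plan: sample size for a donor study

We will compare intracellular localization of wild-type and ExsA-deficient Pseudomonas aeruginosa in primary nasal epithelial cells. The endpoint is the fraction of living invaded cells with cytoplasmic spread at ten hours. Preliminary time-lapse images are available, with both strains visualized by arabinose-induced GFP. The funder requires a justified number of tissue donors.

Donor numbers will be calculated from a new pilot. Inducing GFP with arabinose can suppress wild-type secretion and spread while the mutant remains vacuolar, so the existing images may understate the effect and inflate recruitment.

In both pilot and main study, wild type will carry a type III secretion promoter-GFP reporter without inducer. Only the mutant, which cannot activate it, will retain arabinose induction. The wild-type endpoint will cover reporter-expressing bacteria only. Because evidence for the bias is narrow, the pilot will also include induced wild type to gauge it.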